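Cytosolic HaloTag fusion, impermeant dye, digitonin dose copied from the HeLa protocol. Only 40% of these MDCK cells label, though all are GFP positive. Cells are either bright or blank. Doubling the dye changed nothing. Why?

Most likely the digitonin is permeabilizing only 40% of the cells. Permeabilization is essentially all or none, so extra dye cannot help the intact ones, and MDCK cells, especially in confluent monolayers, can need more than HeLa.

Try one, two, four and eight times your current dose at a fixed time, temperature, volume and cell density. Include propidium iodide or another spectrally compatible impermeant nuclear stain. If the Halo-blank cells also exclude it, you have the answer. Choose the lowest dose that opens over 90%, and watch the GFP, because a soluble fusion will leak out. Adding dye together with digitonin and imaging promptly helps.

If labeling follows colony edges, polarization is probably limiting access, so use subconfluent cells a day after plating. If even high doses work poorly, suspect precipitated digitonin and make a fresh stock.

Less likely, the blank cells lack functional HaloTag, particularly if GFP is expressed separately. A permeant Halo ligand on intact cells tests that in about fifteen minutes, and labeling that stays at 40% means you should check the construct or reclone. That ligand is also the simplest fallback if you only need the protein labeled. If you need permeabilization and digitonin has no usable window, try streptolysin O.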